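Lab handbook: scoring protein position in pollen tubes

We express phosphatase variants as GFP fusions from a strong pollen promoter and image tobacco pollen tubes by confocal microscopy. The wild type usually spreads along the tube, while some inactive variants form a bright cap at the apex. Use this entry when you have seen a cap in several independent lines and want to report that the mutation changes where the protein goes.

1. Rebuild both wild type and mutant with an unrelated monomeric tag, such as mCherry, keeping the promoter, linker and fusion position. This step matters most. Many GFPs self-associate weakly and may trap a protein wherever it concentrates. If only the mutant reaches that concentration, wild-type GFP looks normal even at equal expression, and every independent line repeats the artifact.
2. Confirm that the retagged wild type works, because a damaged fusion is a poor reference.
3. Image all four constructs at similar expression. From mean intensities, calculate (apex − background)/(shank − background). A value near one means no enrichment.
4. Image a vesicle marker in another color to see whether the delivery machinery also accumulates.
5. Pursue mechanism if the mutant exceeds wild type under both tags, beyond variation between lines. Report a GFP-only cap as a likely artifact.
6. Settle disagreements with a small epitope tag, since red proteins can also mislocalize.

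Evidence on how often this happens is thin, so check each variant you intend to interpret.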